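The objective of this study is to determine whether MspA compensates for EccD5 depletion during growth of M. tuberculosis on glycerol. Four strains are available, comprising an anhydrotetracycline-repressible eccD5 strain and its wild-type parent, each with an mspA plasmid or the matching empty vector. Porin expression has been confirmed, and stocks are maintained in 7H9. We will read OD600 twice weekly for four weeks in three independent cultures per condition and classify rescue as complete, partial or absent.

The primary analysis will use cultures with no added copper or zinc. Each metal, at its ordinary 7H9 concentration, can inhibit a conditional eccD5 strain expressing MspA. Both standard broth and broth lacking only copper could therefore lead us to misclassify complete rescue as partial.

Each litre of assay medium will contain 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. Iron, Tween and albumin enrichment will also be withheld. We expect reduced rates and yields in every strain, so strains will be compared only within a medium. Should growth be inadequate, we will first restore 40 mg/L ferric ammonium citrate, as iron is tolerated.

All four strains will be run repressed and unrepressed under matched antibiotics, since copper chelation by kanamycin could conceal sensitivity. Repressed arms will receive 100 ng/mL anhydrotetracycline for three days beforehand, at inoculation and weekly thereafter. Every culture will be washed and started at OD600 0.01.

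Before scoring rescue, we will compare the unrepressed conditional strains. A lag with MspA will be treated as suspected metal inhibition, however well wild type with MspA grows. Existing evidence covers one strain and gives no toxicity threshold, so separate arms will receive copper sulfate hydrate at 1 mg/L, zinc sulfate hydrate at 1 mg/L, or ferric ammonium citrate at 40 mg/L.

Rescue will be called complete if the repressed MspA strain tracks the unrepressed controls, the repressed vector strain stays inhibited, and parallel cultures lacking glycerol fail to grow. Immunoblots must show continued EccD5 depletion, and lipid analysis must show retained PDIM, whose loss raises permeability independently. Growth emerging only after a long delay will be flagged as possible adaptation or suppressor mutation.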